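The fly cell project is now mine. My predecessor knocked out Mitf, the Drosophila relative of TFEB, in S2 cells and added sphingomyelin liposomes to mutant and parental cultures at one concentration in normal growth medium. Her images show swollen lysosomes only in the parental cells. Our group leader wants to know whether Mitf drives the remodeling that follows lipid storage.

First I need to know whether the mutants stored any lipid. Mouse fibroblasts without TFEB and TFE3 can drink less medium even when well nourished, ending up with less dextran and no detectable added liposomal cholesterol. Results vary among labs, and flies may differ, so I'll check directly. Cells that received nothing would give me these same images.

I'll run labeled sphingomyelin across doses and times, including early harvests and extra-high mutant doses. After washing, I'll calculate load as label per milligram of protein, minus the matched vehicle value. I'll also check lysosomal localization, vehicle toxicity and a short dextran pulse.

Then comes the essential step: each line gets whichever concentrations produce the same loads over the same period. I'll keep an equal-dose pair, remeasure loads, and fit area = genotype + load + genotype × load where they overlap.

Distinct curves would support a remodeling role, especially if lipid activates Mitf in parental cells. A single curve would suggest failed delivery. If I can't load the mutants, I can't yet answer the question.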